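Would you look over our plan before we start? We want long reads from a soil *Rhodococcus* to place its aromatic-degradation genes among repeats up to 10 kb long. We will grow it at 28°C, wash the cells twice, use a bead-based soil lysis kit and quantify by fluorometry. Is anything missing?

Consider how the cells get opened, given that you need their contents in long stretches. Collisions cannot distinguish a cell wall from a chromosome, and a concentration measurement says nothing about the resulting breaks. Your kit could thus supply ample DNA that rarely bridges a repeat, leaving those genes unplaced.

That is a suspicion for your organism. It comes from *Corynebacterium glutamicum*, a relative that also has a mycolic acid envelope, where physical lysis can give 2–8 kb and detergents alone fail. Run a kit extract on a low-percentage gel before committing.

If it is short, pilot Zymolyase, which in a detergent mixture can free about 20 kb DNA from *C. glutamicum*. Don't reject it because bacteria lack yeast glucan. The product is a blend that includes protease, the suspected helper, although the evidence covers only one isolate.

For the pellet from 25 ml, use 30 units of Zymolyase 100T in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80. Allow 30 minutes at 50°C, then 3 hours at 37°C. Include an enzyme-free tube, extract both gently, and switch only if you recover enough DNA comfortably longer than your repeats.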